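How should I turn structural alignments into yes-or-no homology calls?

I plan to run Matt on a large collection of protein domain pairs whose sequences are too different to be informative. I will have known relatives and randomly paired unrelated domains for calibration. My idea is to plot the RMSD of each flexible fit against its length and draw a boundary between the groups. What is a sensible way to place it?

Bending greatly lowers the RMSD of unrelated domains as well as that of relatives. For distantly related domains aligned with Matt, the bent RMSD therefore separates the two groups worse than a rigid RMSD over the same residues, even though Matt penalizes bends and caps them at 45° per junction. Change what you plot before placing any boundary.

Keep the N residue pairs that Matt matches, but throw away its fragment transformations. Look up those residues in the original coordinate files, superpose all their Cα atoms in a single Kabsch fit, and take that RMSD.

Now score each pair as RMSD − mN, with lower values favoring homology. For each trial slope m, find the cutoff that retains at least 90% of your known relatives, and keep the combination that rejects the most random pairs.

Test this boundary on superfamilies left out of the calibration, using realistic decoys, and look for hinged proteins among the missed relatives, since one fit cannot accommodate a large hinge motion. Then make your calls from length and rigid RMSD.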